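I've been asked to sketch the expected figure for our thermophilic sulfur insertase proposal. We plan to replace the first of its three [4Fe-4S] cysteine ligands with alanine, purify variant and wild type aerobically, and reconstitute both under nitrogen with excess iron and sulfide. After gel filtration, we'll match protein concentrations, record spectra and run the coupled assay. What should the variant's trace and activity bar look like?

A lower expression yield is the usual fear with a mutant, but matching concentrations takes care of that.

My impulse is to draw both flat. Yet that assumes a partial attack leaves nothing, even when followed by ideal conditions for recovery. A remnant can become prominent that way. Soil is called sterile after irradiation, but a few resistant bacteria can survive, multiply once it's wetted, and crowd the counting plates.

My remnant is a site with two cysteines, and the flood of iron and sulfide probably fills it even though it holds a cluster badly in cells or air. If I promise a dead protein, a healthy-looking result will seem to disprove a correct ligand assignment. Soil can't tell me the bar's height, of course. For that I rely on what is known of this enzyme, and the numbers are rough.

I'll draw the reconstituted trace almost on top of wild type, and the activity at about two-thirds, on the same axis. I'll add a panel for spectra taken straight after purification with equal air exposure, where the variant's A410/A280 should be about half normal. And since this variant can't serve as a negative control, I'll propose the other singles, the doubles and the triple, with folding checks. The doubles get short bars, and only the triple gets one near zero.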